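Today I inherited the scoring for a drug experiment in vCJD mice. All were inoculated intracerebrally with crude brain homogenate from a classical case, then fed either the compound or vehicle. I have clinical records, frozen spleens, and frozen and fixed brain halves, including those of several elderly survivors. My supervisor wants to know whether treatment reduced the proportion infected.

I'll score these by the usual proteinase K blots and brain histology. Infection confined to the spinal cord, or disease without detectable abnormal prion protein, is a concern after intravenous blood products, particularly plasma, and there I would need cord immunohistochemistry on every animal. These mice received crude classical brain homogenate directly into the brain, which produces the disease that standard testing detects. The tissues I have are therefore sufficient. I'll test survivors along with the clinical cases and report the ratio of treated to vehicle attack rates with its confidence interval.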